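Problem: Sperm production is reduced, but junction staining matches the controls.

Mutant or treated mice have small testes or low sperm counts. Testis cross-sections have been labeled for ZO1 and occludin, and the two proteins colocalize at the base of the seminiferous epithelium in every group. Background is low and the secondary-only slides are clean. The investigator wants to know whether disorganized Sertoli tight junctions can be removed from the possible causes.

Examine ZO1 in surface views of whole-mount tubules before excluding a junction defect. A section meets the junctional network only where the blade crosses it, so intact and broken networks can leave the same basal dots and arcs. The resulting error tends to make abnormal animals look normal.

Tease out fresh tubules, remove interstitial cells with brief collagenase treatment, and fix for 5 hours at 4°C in PBS containing 1% paraformaldehyde and 2 mM CaCl₂. Permeabilize, block and immunolabel ZO1. Acquire confocal stacks and project only the nearer junctional layer, since the opposite wall can mask breaks. Cover several regions per animal, because the pattern changes with stage.

- If controls are connected and experimental tubules are fragmented, organization is disrupted, although germ cell loss may contribute.
- If controls are also fragmented, suspect handling or staining and repeat.
- If both are connected, the ZO1 network is grossly continuous. Sensitivity to mild defects is unknown.

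Also stain sections for claudin-11, claudin-3 and JAM1, as the last two can move while ZO1 stays basal. Assess membrane contacts by electron microscopy and sealing by interstitial sulfo-NHS-LC-biotin injection.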